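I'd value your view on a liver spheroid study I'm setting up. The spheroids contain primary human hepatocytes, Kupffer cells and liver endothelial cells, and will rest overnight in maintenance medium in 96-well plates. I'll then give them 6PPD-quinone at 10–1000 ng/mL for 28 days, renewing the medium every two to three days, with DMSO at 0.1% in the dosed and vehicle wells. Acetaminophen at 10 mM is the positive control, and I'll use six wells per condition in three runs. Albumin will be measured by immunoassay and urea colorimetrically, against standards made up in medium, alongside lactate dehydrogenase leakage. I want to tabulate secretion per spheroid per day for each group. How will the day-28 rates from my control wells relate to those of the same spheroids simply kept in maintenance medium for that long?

Let's put the two sets of wells side by side. We have the same spheroids, the same medium and the same 28 days, and provided we feed both on the same schedule, the only deliberate difference is 0.1% DMSO.

Could that much solvent shift secretion over four weeks? It works out to about 14 mM, and DMSO can influence hepatocyte differentiation and drug-metabolising enzymes, so the question is reasonable. However, the pronounced effects generally belong to concentrations around 1–2%, ten to twenty times ours. Each renewal restores the same concentration, so the dose does not build up with each feed. To change our answer, it would have to move albumin or urea output beyond the ordinary variation between spheroids, and at this routinely tolerated level we would expect a smaller effect. The dosed wells also contain the same amount, which keeps the treatment comparison fair.

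We might then ask whether the solvent distorts the measurements. At 0.1%, and less after sample dilution, it is unlikely to disturb antibody binding or the urea colour reaction appreciably. Standards made up in medium account for the medium's own contribution, and any remaining background should be shared by both sets of wells.

So we should expect the day-28 vehicle rates to be essentially the same as those of spheroids kept in maintenance medium alone, for both albumin and urea, with similarly low lactate dehydrogenase leakage. Both may have drifted from their starting rates as the cultures aged, which is why we compare at the same time point. For the table, we take the concentration gained since the last renewal, allowing for any medium left behind, multiply by the well volume, and divide by the number of spheroids and the actual days elapsed. Your vehicle wells are a sound baseline.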